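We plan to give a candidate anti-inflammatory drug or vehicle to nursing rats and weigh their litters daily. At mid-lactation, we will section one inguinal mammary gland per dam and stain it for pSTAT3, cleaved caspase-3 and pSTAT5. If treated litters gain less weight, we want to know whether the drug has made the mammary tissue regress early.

A section reports on one gland, whereas litter weight depends on all suckled glands. Inferring one from the other assumes that positions behave alike. That assumption fails in fostering mice lacking STING function throughout the body: thoracic #3 glands involute by mid-lactation while inguinal #4 markers stay normal. Treated rats might show a similar split. It follows that a negative inguinal section cannot clear the drug. Take thoracic and inguinal glands from every rat, compare treatments within each position, and call involution wherever alveolar loss accompanies raised pSTAT3 and cleaved caspase-3 and reduced pSTAT5.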